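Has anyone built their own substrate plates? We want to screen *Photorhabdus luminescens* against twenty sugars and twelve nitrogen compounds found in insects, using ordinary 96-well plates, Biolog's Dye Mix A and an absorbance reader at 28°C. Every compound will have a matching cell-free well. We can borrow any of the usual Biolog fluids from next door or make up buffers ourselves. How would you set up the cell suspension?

**Accepted answer:** Some sugars reduce the dye by themselves, which is the standard warning, but your cell-free wells will expose that. They can't tell you whether the cells are comfortable in the carrier liquid. A carrier that suppresses activity turns positives into negatives throughout a screen, and it brings that problem along when borrowed for a new format.

The natural thing to borrow is IF-0a, which is reported to inhibit *Photorhabdus* growth and respiration. The mechanism is unknown and the evidence comes from Biolog's own assay, but I'd suspect the same in your plates. Ordinary M9 has a separate drawback, because its nitrogen is ammonium and the tested strains can't use inorganic nitrogen. Either choice could have you discarding compounds that the bacterium can use perfectly well.

Start from modified M9 with the ammonium left out, at pH 6.8, and add dye to 1×. Put 0.05% Casamino Acids in the suspension for the sugar wells. For the nitrogen compounds, use 20 mM mannose and no Casamino Acids.

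Since your format is new, spend one plate validating it. Set M9 against IF-0a with the same dye, the same cell density and both supplements. Less colour in IF-0a would implicate that fluid. On the same plate, look for mannose to beat no sugar, and glutamine to beat no nitrogen, in the respective M9 mixes before you start screening.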